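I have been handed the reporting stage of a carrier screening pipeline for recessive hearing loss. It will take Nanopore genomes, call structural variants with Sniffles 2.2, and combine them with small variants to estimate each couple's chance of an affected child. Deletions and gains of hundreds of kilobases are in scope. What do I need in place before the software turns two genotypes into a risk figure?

The obvious first move is to count damaging alleles in the default output and multiply the transmission probabilities. But at PRKN, this version can call one large deletion while its coverage filter removes a larger one from the other allele. If our genes suffer likewise, I could mistake someone with two affected copies for a carrier. With a carrier partner, I would quote one in four when the answer is one in two.

That makes a second run my priority. Each alignment gets the defaults and then `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which brings back the PRKN deletion. I have yet to see whether it does as well in hearing loss genes, so samples with known large variants will go through before any participants. Nor will I exempt smaller events just because a deletion of around 100 kb can pass.

The looser run may bring some noise with it. I will accept a new call only with matching depth and reads crossing the junction.

Next comes a depth plot for each gene and its flanks, scaled to the diploid baseline. I am looking for stretches near 0.5 for a heterozygous deletion, 1.5 for a duplication and 2 for a triplication. I will lay both call sets over it and open the relevant positions in IGV. Boundaries must agree, since a call overlapping a gain can be vastly oversized.

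Gains need another route. Large ones at SNCA show in depth yet stay uncalled with relaxed settings or NGMLR realignment. The caller may be unable to handle them, or their junctions may sit in repeats too long for the reads. Optical genome mapping finds them, so unexplained rises go there. MLPA can confirm an unexplained drop, but for phasing two deletions I will use mapping too.

I will have the pipeline withhold the risk figure until both partners have had both runs and every clear depth shift is resolved.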